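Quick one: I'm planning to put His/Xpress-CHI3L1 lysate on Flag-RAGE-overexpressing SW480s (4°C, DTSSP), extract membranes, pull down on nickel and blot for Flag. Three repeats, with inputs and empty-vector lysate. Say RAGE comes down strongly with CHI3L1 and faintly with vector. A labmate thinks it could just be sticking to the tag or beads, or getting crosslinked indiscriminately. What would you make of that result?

Let's see what cancels between our lanes. Both have the same beads, crosslinker and overexpressed RAGE, so with matched inputs, bead sticking should contribute about equally. The faint vector band shows us that it is small.

The tag cancels less well, because empty vector makes at most a short peptide that may not accumulate. Xpress is acidic and RAGE has a basic binding surface, but that short tag would need to hold RAGE well amid a large excess of other lysate polyanions. That seems an unlikely source of a strong band.

Crosslinking doesn't fully cancel either, since only the CHI3L1 lane supplies a good nickel handle. However, DTSSP spans only about 1.2 nm, and a dilute, unbound bait competes with every other available amine. Random capture should be inefficient. CHI3L1 already bound to something beside RAGE, such as a heparan sulfate proteoglycan, is more plausible, and limits what we can say about direct contact.

We should therefore read this as good evidence that CHI3L1 associates with RAGE at the surface of these overexpressing cells. An unrelated His/Xpress protein at a matched level would address your labmate's remaining doubt, and I'd expect it to give background. Claiming direct binding would take purified proteins.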